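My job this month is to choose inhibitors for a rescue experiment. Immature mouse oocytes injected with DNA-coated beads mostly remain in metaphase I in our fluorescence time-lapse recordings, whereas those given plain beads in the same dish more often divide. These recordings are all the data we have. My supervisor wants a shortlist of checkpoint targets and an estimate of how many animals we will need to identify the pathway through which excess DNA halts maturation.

Both requests assume that the arrest happens off the microscope. If DNA beads make oocytes less tolerant of filming, sharing a dish controls nothing about that sensitivity, and I could spend the animals studying imaging damage.

Before ordering anything, I will split both bead groups between filming and the incubator, match their handling, and score polar bodies together, backed by spreads. The plain-minus-DNA difference in unfilmed oocytes is the effect to use for sample sizes. If it is convincingly near zero, I will correct the imaging conditions and shelve the inhibitors.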